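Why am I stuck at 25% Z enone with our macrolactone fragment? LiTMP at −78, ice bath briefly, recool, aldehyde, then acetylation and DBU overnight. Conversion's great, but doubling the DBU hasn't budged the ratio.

The ice bath is my main suspect. Warming such an enolate above about −30 °C can cost you E selectivity, however well you recool and however much DBU you add. It probably changes the mixture of adducts, which then eliminate differently, though the mechanism is uncertain.

1. Enolize at −78 °C for 30 minutes, warm only to −50 °C internally for 20 minutes to complete deprotonation, then recool for the aldehyde. An ice bath used only to make the LiTMP is fine.
2. Quench cold with acetic acid in THF, since the aldolate can also equilibrate.
3. Compare crude adduct ratios by NMR and carry a sample through to the enone. If Z persists, eliminate each separated diastereomer. If they differ, carry forward the better one. If both give 25% Z, the elimination is responsible, so try Martin sulfurane or Burgess reagent on the alcohol, with enone chromatography as the fallback.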